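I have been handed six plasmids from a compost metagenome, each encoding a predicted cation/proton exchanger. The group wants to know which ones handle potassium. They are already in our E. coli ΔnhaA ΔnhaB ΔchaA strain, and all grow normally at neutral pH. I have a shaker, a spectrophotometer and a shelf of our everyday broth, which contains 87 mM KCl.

I need a condition in which the host grows only if the insert helps it. The shelf broth is tempting because it supplies the substrate, but added potassium also improves the host's own alkali tolerance. At pH 8.0 the empty vector would grow, leaving me to judge shades of cloudiness. Going to pH 8.5 would suppress it, but might suppress real positives too. So I will leave out the KCl and stay at pH 8.0.

For each litre I will weigh 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid (100 mM), then titrate with Tris base. The nutrients bring enough potassium for rescue. No KCl, NaCl, KOH or NaOH goes in. I also need a batch at pH 7.0.

My controls will be empty vector, a known K⁺/H⁺ antiporter and a Na⁺(Li⁺)-only antiporter. That last one tells me whether stray sodium could account for growth.

I will preculture everything at pH 7.0 without added KCl to an OD600 of 1.0, inoculate both media at 1%, and measure OD600 after 24 hours at 37 °C. Rescued cells may have a long lag, so a clear tube the next morning settles nothing.

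The run counts only if every strain grows at pH 7.0 and, at pH 8.0, the positive control grows while both negatives fail. The evidence for this recipe is slim, and trace cations differ between batches. If the controls misbehave, I will try small steps from pH 7.5 to 8.5 and take the mildest that separates them.

A transporter with low potassium affinity could still be missed, so I will retest negatives with 87 mM KCl beside the vector. Positives go on to acridine orange dequenching in everted vesicles, using sodium-free KCl, before I call them confirmed.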